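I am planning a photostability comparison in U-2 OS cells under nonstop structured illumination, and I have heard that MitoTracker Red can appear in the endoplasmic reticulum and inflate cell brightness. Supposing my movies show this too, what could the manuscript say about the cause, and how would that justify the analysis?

Start from cell signal = mitochondrial signal + outside signal. Reticulum fluorescence enters the second term however it arrives, so the sum overstates useful labeling and cannot identify a cause. You could write, "The dye is probably released by light-damaged mitochondria, although overloading could have placed it in the reticulum from the outset."

Either explanation leads to isolating the first term. Measure mean intensity inside mitochondria frame by frame, show it with the whole-cell curve, and assess off-target signal and swelling separately. Where the curves differ, base the manuscript's ranking on mitochondria.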